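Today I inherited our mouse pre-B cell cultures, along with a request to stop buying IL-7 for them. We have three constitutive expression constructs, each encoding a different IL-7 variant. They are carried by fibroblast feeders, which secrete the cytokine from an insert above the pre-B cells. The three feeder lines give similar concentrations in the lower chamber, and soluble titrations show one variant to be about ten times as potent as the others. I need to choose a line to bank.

Does continuous expression give me any reason to distrust the titrations? It would if each responding cell made IL-7 fused to its own receptor. In that kind of arrangement a strong binder can barely signal while an attenuated one supports growth, and I would have to screen affinity and linker together.

Here the fibroblasts make the ligand, and it diffuses through a membrane to receptors on other cells. The pre-B cells encounter ordinary soluble IL-7, which is what the titrations measured. Since the feeders deliver similar amounts, I will choose the line making the most potent variant.

I will plate that line at a few densities and check that the lower chamber stays near the top of the dose curve between medium changes. Over a week, I will count viable pre-B cells against two controls, parental feeders alone and parental feeders with purchased IL-7. Then I will record the lowest feeder density that matches the purchased cytokine, test the line for mycoplasma and freeze it down.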